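When does "no difference" mean that nothing was really tested?

Grey mould mutants that cope poorly with reactive oxygen infect detached tomato leaves almost normally, yet struggle on attached leaves of other plants. Possibly the tomato leaves mount too weak a defence to expose them, although this is untested.

Similarly, an extract that amplifies a skin hormone's signal leaves pigmentation genes unchanged in pigment cells cultured alone. Add a dose of hormone too small to act by itself, and the extract switches them on. Each simple assay can hide a real contribution.

**Worked case**

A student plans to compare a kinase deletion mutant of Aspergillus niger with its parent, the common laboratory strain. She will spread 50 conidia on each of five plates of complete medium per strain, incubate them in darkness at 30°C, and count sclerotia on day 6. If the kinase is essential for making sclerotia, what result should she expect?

She too relies on a single permissive growth condition, where a function that is never required cannot be missed. With the agar as her tomato leaf and the kinase as the hidden contributor, she should expect essentially zero for both strains, making an essential gene look irrelevant.

Unlike the hormone, her remedy has no known mechanism. The parent forms abundant sclerotia on malt extract agar with 1% (v/v) Triton X-100. She must change the base too, since induction fails on complete and minimal media. On these separate plates, 25–100 conidia grown for six days at 30°C should give sclerotia around parental colonies. She can then interpret a bare mutant, provided that it grows adequately on the detergent.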